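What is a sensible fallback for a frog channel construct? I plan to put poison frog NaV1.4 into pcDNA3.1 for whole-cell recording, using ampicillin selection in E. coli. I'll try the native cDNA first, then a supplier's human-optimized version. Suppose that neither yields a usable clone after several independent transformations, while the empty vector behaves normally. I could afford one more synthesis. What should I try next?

Best answer: Notice that your second attempt changes the DNA, but with a goal unrelated to getting it through bacteria. A long gene rewritten for expression can keep repeats or hidden bacterial promoters, or acquire new ones. Cells that lose part of it then probably outcompete those that keep it whole, though that explanation is unproven.

Your two versions could therefore fail for the same reason. Another supplier's optimizer would pursue much the same goal, so you might spend your last order on a third failure and decide that the channel is unclonable.

Digest and sequence a few of the rejected clones, looking for deletions and rearrangements. Poison frog NaV1.4 is prone to these both before and after ordinary optimization, and it can become stable when recoded to be as unlike the original DNA as possible. The evidence is slim, but that is where I would put the money.

Work from a sequence read directly from cDNA PCR products. At each position, pick the synonymous codon that differs most from the native one, breaking ties away from your failed optimized version. Remove new repeats, promoter-like motifs, GC extremes and rare-codon runs, and verify the translation. Tell the supplier not to optimize it, then regrow the clone and sequence the whole plasmid.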